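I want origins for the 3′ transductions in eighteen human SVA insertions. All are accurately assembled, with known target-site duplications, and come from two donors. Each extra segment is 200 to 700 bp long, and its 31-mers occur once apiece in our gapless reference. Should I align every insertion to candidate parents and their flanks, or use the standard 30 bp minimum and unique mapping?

Best answer: Fixed acceptance rules do invite caution, because they lose real cases that lack the expected property. Cutting a blot to a protein's predicted size, for example, can remove a genuine band that runs high.

That failure needs some true cases to lie outside the rule. With SVAs, those are transductions as short as 9 bp, often just the source's target-site duplication, and segments shared with sibling copies in the reference. The former need confirming against source flanks, and the latter need their transduced hits excluded.

You have neither. Your shortest segment is far above the floor, and single-copy 31-mers leave no competing location. Take the standard route: keep the 30 bp minimum, map all eighteen and record each unique hit as the origin.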